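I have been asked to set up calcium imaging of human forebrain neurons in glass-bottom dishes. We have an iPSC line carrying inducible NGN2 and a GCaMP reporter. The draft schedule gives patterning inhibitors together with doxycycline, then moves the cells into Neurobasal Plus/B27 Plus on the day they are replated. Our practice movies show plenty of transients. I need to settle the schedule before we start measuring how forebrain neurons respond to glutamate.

Transients arise when neurons fire, whatever their region, so my movies cannot establish identity. Freshly induced neurons still read regional cues, and immediate Plus medium pushes them posterior even after forebrain patterning. Retinoids are suspected, though unproven. I will therefore replate into standard Neurobasal with B27 without vitamin A and switch to Plus only after seven days. I will also finish four to six days of patterning, preferably six, before doxycycline. Since few lines have been examined, I will compare TBR1 and HOXA1 in sister dishes given Plus immediately or late.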